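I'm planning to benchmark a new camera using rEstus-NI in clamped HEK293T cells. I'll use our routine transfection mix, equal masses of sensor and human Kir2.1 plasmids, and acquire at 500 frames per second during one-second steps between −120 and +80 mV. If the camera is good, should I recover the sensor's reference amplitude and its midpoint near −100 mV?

Sampling speed is what most people would question, but 500 frames per step is ample for finding the plateau. I would look at the test object, in which your reference molecule has a companion that is there for an unrelated job. Reference values describe a molecule in particular surroundings. An abundant protein in the same membrane may change how it moves, and the discrepancy then gets charged to the instrument.

Your companion protein is Kir2.1, which probably packs against the indicator's voltage-sensing domain. With that mix, expect roughly half the usual fluorescence change and a more positive midpoint. In the strongest expressers the midpoint can approach −50 mV, or the response can disappear. Membrane labelling and channel currents will look normal, so you could easily reject a perfectly good camera.

Clamping doesn't make Kir2.1 harmless, because it changes how the sensor responds to a given voltage. A nonconducting channel suppresses the signal just as much, so series-resistance compensation won't restore it either.

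Since your amplifier already sets the potential, leave the channel plasmid out of this benchmark. Normalize each cell's fluorescence to its value at −120 mV, fit a Boltzmann curve, and compare those amplitudes and midpoints with the reference. If later experiments need the routine mix, give them a separate calibration at matching Kir2.1 expression, and distrust midpoints fitted to nearly flat curves.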